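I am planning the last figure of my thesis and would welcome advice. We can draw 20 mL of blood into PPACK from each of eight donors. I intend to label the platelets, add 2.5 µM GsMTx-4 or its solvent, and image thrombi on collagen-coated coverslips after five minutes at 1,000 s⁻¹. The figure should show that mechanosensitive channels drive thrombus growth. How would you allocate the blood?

Allocate it to four arms, because two cannot separate your proposed mechanism from an effect on P2X1. This ATP-gated channel supports thrombus growth, and its antagonist NF449 lowers volume by about a third. At your dose, GsMTx-4 reduces P2X1 calcium responses in washed platelets by around 40%. Some of the shrinkage you plan to call mechanosensitive may therefore be off-target.

1. Check your NF449 in washed platelets with external calcium and 0.32 U/mL apyrase, which keeps P2X1 from desensitising. At 1 µM, it should abolish the calcium response to 10 µM α,β-methylene ATP. Both this block and the partial inhibition by GsMTx-4 are established in washed cells and inferred for whole blood.

2. Divide every donation into vehicle, 2.5 µM GsMTx-4, 1 µM NF449, and the combination. Match solvent and incubation time, and vary the running order. The design is proven for your anticoagulant, surface and shear.

3. For each donor, calculate 100 × (1 − GsMTx-4 volume/vehicle volume). This is the peptide's total effect.

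4. Calculate 100 × (1 − combination volume/NF449 volume). This tests for action beyond P2X1 and is the comparison your argument most needs. Expect less thrombus to inhibit, but also expect GsMTx-4 to shrink it substantially, which supports a main target other than P2X1.

5. Keep the two percentages separate. Neither is known to be the more accurate mechanosensitive estimate, and their difference does not measure off-target action. Mechanosensitive channels might promote the release of ATP that activates P2X1, an idea that has not been tested, and NF449 would then conceal some of their true contribution.

Accept the doubled number of runs. Plot all four arms, give each reduction with its denominator, and rest any claim of P2X1 independence on the combination versus NF449 alone.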